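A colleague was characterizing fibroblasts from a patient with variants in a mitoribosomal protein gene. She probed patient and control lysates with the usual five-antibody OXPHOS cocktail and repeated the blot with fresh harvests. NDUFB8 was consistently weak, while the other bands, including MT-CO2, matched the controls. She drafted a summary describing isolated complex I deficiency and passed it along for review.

The blot supports reduced NDUFB8, but the word "isolated" is premature. The cocktail judges complex IV by MT-CO2 alone. In fibroblasts with a mitoribosomal defect, that protein can remain at control levels while other complex IV subunits and enzyme activity fall. This can happen even in severe disease, although mitoribosomes make MT-CO2.

She should add two measurements. First, she should blot nuclear-encoded COX4 against several controls, using a separate membrane because it runs near NDUFB8. It must not serve as the loading control. Second, she should measure respiratory chain enzyme activities.

Complex IV activity below the laboratory's reference range establishes deficiency, and COX4 reproducibly below the control range shows reduced abundance. She can call the complex unaffected in these cells only if activity and several subunits are normal.

Evidence for this pattern comes from very few patients, so nobody knows how often it occurs. Until she has checked, her summary should list complex IV as undetermined, and the normal band should not count against the variants.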